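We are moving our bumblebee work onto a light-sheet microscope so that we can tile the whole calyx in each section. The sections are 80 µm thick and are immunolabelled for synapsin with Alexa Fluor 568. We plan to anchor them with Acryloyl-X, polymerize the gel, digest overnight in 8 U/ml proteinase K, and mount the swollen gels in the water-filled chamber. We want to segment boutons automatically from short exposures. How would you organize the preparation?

Put a second antibody round between digestion and swelling. A light sheet reduces bleaching outside the focal plane, but it cannot recover dye lost during gelation and proteolysis. The remaining dye is also diluted by the cube of the expansion factor, so short exposures may give your software little to segment.

Digested gels can still bind antibody, and relabelling them can raise the signal substantially. Clear the proteinase K with PBS washes, then return the gels to anti-synapsin at the concentration and for the time you first used. After washing, incubate for two days at 4 °C in Alexa Fluor 568 secondary, diluted 1:250 in PBS with 1% goat serum. Wash, exchange the water six times for 15 minutes each, and mount. Reserve the instrument at least four days later than you otherwise would.

This benefit has not been well quantified. Before committing the batch, image once-stained and twice-stained gels from one brain with identical settings, alongside a no-primary control. Inspect the full depth, because poor antibody penetration could look like a region with fewer boutons.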